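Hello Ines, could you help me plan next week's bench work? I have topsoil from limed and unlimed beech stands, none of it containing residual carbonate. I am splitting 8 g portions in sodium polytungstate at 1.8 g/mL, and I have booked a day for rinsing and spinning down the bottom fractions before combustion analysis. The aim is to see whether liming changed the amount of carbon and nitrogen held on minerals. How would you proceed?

Cancel the rinsing day. Water mobilises organic matter from sodium-saturated pellets, and a few rounds can cost about a tenth of your soil carbon. Your stands may lose different amounts, imitating a liming effect.

1. Verify that your polytungstate powder contains negligible carbon and nitrogen.
2. Aspirate the final supernatant and dry the untouched pellets at about 50 °C to constant weight.
3. Weigh each with its residue, grind it completely and analyse it, warning the operator about the salt.
4. Calculate each pool as measured concentration × residue-inclusive mass / 8 g of dry soil.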